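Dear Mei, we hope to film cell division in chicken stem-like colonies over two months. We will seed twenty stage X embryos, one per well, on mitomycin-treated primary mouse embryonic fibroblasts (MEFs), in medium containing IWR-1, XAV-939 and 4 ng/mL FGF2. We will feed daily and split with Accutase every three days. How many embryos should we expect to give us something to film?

Any forecast has to allow for the fact that your cells will be relying on other cells, picked because they serve well in a different animal. A good record of that sort belongs to a particular combination of support, species and medium. Change one member and the success rate may collapse, while a seemingly similar support works well.

Your combination is MEFs, chicken blastoderm and FGF2 with WNT inhibitors, and it happens to be a poor one. Expect stem-like colonies from about two of the twenty embryos, with the rest differentiating. Having both inhibitors will not protect you. You could easily end up doubting your dissections, or filming differentiated cells.

The STO line behaves quite differently, even though it too is a mouse fibroblast, and the reason has not been established. On STO with both inhibitors, expect colonies from most embryos, possibly all. Leave some margin, as that expectation rests on one laboratory and breed.

Grow STO in DMEM with 10% fetal bovine serum, inactivate it with 10 µg/mL mitomycin C for two hours, wash, and freeze aliquots. Thaw these onto 0.1% gelatin the day before each seeding or split, and leave FGF2 at 4 ng/mL. Even then, one derivation will last only several passages, so spread fresh derivations across your two months and film each one early.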